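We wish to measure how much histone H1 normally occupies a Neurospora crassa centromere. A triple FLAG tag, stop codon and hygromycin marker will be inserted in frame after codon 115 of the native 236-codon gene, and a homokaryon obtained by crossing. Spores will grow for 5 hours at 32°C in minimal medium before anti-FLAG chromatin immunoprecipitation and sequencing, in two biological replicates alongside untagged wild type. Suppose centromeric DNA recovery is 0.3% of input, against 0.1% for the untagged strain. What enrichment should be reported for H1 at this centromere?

The arithmetic is easy enough: 0.3% divided by 0.1% gives threefold over the untagged control. But I need to check which protein is being pulled down. The insertion carries a stop codon and follows codon 115 of 236, so the strain makes the first 115 residues of H1 joined to FLAG and loses the remaining 121. Because this is the native locus in a homokaryon, no full-length H1 remains.

Could that half behave like the whole? I would expect it to contain the N-terminal region and most or all of the globular domain, so it may still recognise nucleosomes and give a real signal. What it lacks is the long, lysine-rich C-terminal tail, which binds linker DNA and is a major determinant of H1's affinity and residence time on chromatin. Losing that is likely to reduce binding substantially, and could also change protein abundance and distribution. Even a twofold change would matter for this measurement, and I think an effect of that size is quite plausible. Healthy growth would not reassure me, since Neurospora survives without H1, and the untagged control only measures background recovery.

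I also wonder whether comparison with the untagged strain says anything about preference for the centromere. H1 binds broadly, so chromosome arms might give the same threefold signal. The sequencing can settle that, but it cannot correct for the truncation.

So I would report no enrichment value for normal H1 from this experiment. The threefold figure belongs to H1(1–115)–3×FLAG, and it probably understates native binding by an amount I cannot calculate. I would remake the strain with the tag after the last sense codon, confirm full-length protein by western blot, and repeat the ChIP, comparing the centromere with both the untagged control and the chromosome arms.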